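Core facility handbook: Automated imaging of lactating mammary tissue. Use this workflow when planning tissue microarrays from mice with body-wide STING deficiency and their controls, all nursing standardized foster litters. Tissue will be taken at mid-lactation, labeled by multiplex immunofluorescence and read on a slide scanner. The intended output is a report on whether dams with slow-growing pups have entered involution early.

1. Request thoracic #3 and inguinal #4 from each dam. In these mutants, #3 involutes while #4 markers remain normal, so no number of #4 cores can reveal the regression.
2. Have the dissector inspect the other three pairs, since the array will say nothing about them.
3. Label every core by dam and position. Averaging positions together dilutes a change confined to one.
4. Measure alveolar area on whole H&E sections, because small cores can misrepresent tissue loss.
5. Quantify pSTAT3, cleaved caspase-3 and pSTAT5 with fixed scanner settings so that signals are comparable. Involution means alveolar loss with the first two raised and the last reduced. Bright β-casein does not show that milk reached the pups.
6. Reduce the data to one value per marker, position and dam, since cores are not independent animals. Compare genotypes within positions, and test whether the paired difference varies with genotype before calling it regional.
7. Report each position separately. If only #4 was submitted and it is negative, request #3 before issuing a conclusion about the dam.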